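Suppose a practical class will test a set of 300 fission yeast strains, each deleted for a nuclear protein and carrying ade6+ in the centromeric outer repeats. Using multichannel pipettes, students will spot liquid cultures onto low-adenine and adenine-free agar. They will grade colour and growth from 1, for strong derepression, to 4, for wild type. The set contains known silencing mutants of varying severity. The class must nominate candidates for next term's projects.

**Question 1. Should the class nominate all white and pink spots?**

No, it should start with growth classes 1 and 2, whatever their colour. In pinned arrays, the readouts find strong defects about equally well, but intermediate growth is richer in known silencing genes. Colour gives nearly twice the candidates without more known genes.

**Question 2. How can students check that this suits spotted cultures?**

They should confirm that a mild mutant separates from wild type, then divide known silencing genes by total strains in every class of both readouts. The list is extended class by class until known genes stop appearing, and it should contain mild mutants. Known genes are only a proxy, so this does not prove that colour-only strains are false leads.

**Question 3. What should be passed on to the projects?**

Only about half of unannotated hits are likely to derepress the native repeats, so candidates need RT-qPCR of centromeric transcripts and PCR verification of the deletion. Pass on the growth list for those tests, unless the class's comparison favours colour.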